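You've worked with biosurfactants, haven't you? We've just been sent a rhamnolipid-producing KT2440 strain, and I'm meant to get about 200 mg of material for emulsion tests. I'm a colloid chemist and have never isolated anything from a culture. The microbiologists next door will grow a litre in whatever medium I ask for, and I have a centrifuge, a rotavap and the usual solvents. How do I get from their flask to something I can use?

I haven't worked at a bench, but the standard route suits your equipment: remove the cells, acidify, extract with ethyl acetate and evaporate. A litre should be enough, as engineered KT2440 strains commonly give several hundred mg/L or more.

Ask for mineral salts medium with 10 g/L glucose, grown at 30 °C for about 72 hours, with whatever antibiotic and inducer the sender specifies. Avoid oils and antifoam, which would follow your product into the emulsions. If the strain has only been tested in LB with glucose, use that and expect a browner extract and poorer phase separation.

- Centrifuge at about 8,000 to 10,000 g for 20 minutes and keep the supernatant. Have your neighbours handle the cells and waste, since the strain is genetically modified.
- Adjust to pH 3 with HCl, correcting any overshoot with NaOH, and refrigerate overnight. This protonates the rhamnolipid, so it may turn cloudy or oil out. Too much or too little acid encourages an interphase during extraction, a layer between the liquids that can survive centrifugation and probably traps product with protein.
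- Extract everything, including any deposit, three times with about a third of its volume of ethyl acetate, keeping the top layers. Invert gently, and break emulsions with brine or centrifugation in compatible bottles.
- Wash the pooled extracts with brine, dry over sodium sulfate, filter and evaporate at 40 °C. Dry to constant weight under vacuum, expecting a honey-like oil.

Keep all layers, including any interphase, until you've weighed it. If the yield is poor, recheck the aqueous pH and ask about induction. A thick interphase could hold much of the product, which re-extracting the water won't recover. Washing it with fresh ethyl acetate may help, so evaporate that wash separately and see what it yields.

That crude material will do for preliminary tests, but it usually contains fatty acids and the surface-active precursor HAA. For publishable interfacial data, run a silica column, washing with chloroform and eluting with increasing methanol, roughly 5 to 20%. Follow it by TLC with anisaldehyde stain and check the composition by LC-MS or NMR. Allow for losing perhaps half the mass.

Ask whether the strain makes only monorhamnolipid or dirhamnolipid too. You'll isolate the acid form, so dissolve it by bringing it to pH 7 with dilute NaOH, and buffer your emulsions, because the pKa is around 5.5.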